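Functions that live in one protein are seldom fully separable, so removing one may remove a second.

The bacterial enzyme ThsA destroys the metabolite NAD+ when it senses a signal. Mutating its sensor should keep it quiet, yet in leaves such mutants can become active unprompted and kill tissue. Possibly the sensor also restrains the enzyme.

The gene regulator YAP is mutated to detach it from its partner TEAD, but its hold on another partner, SRF, weakens too. Responses lost in mammary cells are then wrongly attributed to TEAD. Each mutant is trusted for a property that nobody checked.

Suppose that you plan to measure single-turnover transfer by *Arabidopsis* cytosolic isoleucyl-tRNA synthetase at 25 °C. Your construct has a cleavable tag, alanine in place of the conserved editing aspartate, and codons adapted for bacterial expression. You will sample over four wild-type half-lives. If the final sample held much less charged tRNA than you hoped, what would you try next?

| Protein | Meant to lose | Assumed to keep |
|---|---|---|
| ThsA | Signal sensing | Low resting activity |
| YAP | TEAD binding | SRF association |
| Synthetase | Editing | Normal transfer speed |

If the last assumption fails, an unfinished reaction could pass for a bad preparation. The other cases supply neither a mechanism nor a direction, since ThsA actually gains activity. They are also solved by changing tools, whereas you may need only to change the clock.

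Replacing this aspartate slows synthesis three- to fourfold in some orthologues, despite its distance from the synthetic site, and unaffected transfer in *E. coli* does not predict other enzymes. For the plant protein, suspect slowing of up to about fivefold, and test it. Divide background-corrected product at three wild-type half-lives (time t) by that at forty. This ratio, f, should be about 0.88 for unchanged transfer and 0.34 for fivefold slowing. Calculate k = −ln(1 − f)/t, and resample from a quarter of a mutant half-life to four, doubling each time.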